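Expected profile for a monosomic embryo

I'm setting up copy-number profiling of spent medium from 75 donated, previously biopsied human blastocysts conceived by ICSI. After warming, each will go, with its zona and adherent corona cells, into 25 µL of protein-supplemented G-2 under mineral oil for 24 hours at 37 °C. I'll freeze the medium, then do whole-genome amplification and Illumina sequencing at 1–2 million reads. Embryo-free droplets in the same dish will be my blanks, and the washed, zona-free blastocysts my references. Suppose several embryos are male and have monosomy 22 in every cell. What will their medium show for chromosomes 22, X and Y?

Pure embryonic DNA would give one copy each of chromosomes 22, X and Y. However, the adherent corona cells are maternal (46,XX). The embryo releases so little DNA that a few dying corona cells can rival it, and your embryo-free blanks won't reveal this.

With maternal fraction f, expect roughly 1 + f copies of both 22 and X, and 1 − f of Y. Half-maternal DNA gives 1.5, 1.5 and 0.5.

The medium will therefore often look mosaic, and sometimes euploid female, while the references show male monosomy 22. Strip the corona cells, wash thoroughly before culture, and estimate the remaining maternal contribution by SNP genotyping.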